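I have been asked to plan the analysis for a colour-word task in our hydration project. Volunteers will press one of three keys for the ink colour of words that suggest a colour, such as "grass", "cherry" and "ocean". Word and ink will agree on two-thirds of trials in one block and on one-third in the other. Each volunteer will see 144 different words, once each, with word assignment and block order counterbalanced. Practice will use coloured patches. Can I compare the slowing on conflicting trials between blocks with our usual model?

What could make that comparison misleading? The trouble I know about comes from recycled words. People respond faster when a word requires the same key as it did at its last appearance, and those matches particularly favour agreeing trials in a mostly agreeing block. In first blocks of the three-colour keypress Stroop task, adjusting for them removes the block difference in conflict cost. Labs differ on that result, so with recurring words I would fit the model with and without the match before interpreting it.

But my volunteers will see each word once, and the practice contains no words. No word has a last appearance. Whether the benefit comes from retrieving a word's latest response or from seeing a word-colour pair again, neither can happen here. There is no match variable to code.

I will fit the usual multilevel model to correct response times, with `congruency * block_type` as fixed effects and random effects for volunteers and words. I will report the interaction and its confidence interval as the change in conflict cost between blocks.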